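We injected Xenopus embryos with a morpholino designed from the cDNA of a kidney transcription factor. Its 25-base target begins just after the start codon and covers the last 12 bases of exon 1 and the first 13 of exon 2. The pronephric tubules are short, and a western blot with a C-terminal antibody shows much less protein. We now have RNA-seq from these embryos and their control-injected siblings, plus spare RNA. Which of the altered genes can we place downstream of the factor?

The usual approach is to read every expression change as a consequence of blocked translation, but the blot cannot establish that mechanism. A mis-spliced transcript would also lower the signal, and might encode a fragment that this antibody misses.

Consider what the morpholino meets in the cell. Its target is continuous in mature mRNA, but an intron divides it in pre-mRNA. Each half lies beside a splice site, where even about 12 paired bases can cause intron retention, presumably by obstructing the splicing machinery. Evidence for this is thin, and its frequency is unknown, so test your spare RNA.

1. Confirm both match lengths against genomic sequence. Map any alternative morpholino too, since binding wholly within an internal exon can cause skipping, even at the start codon.

2. Run RT-PCR from exon 1 to exon 2, using embryos given the RNA-seq dose. If the spliced product has length S and the intron has length I, retention gives S + I. Partial inhibition gives both bands. Add an intronic primer if the intron is long. For an internal exon target, also amplify between its neighbours, where skipping subtracts that exon's length.

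3. Genomic DNA and ordinary pre-mRNA also give S + I. The band must therefore survive DNase, disappear without reverse transcriptase, and be enriched over the siblings. Sequence it and locate any premature stops.

4. Such stops can trigger nonsense-mediated decay, making the upper band misleadingly faint. Quantify correctly spliced RNA instead: fraction remaining = (spliced/reference transcript in morphants) ÷ (spliced/reference transcript in controls).

5. Check splicing of close paralogues, and repeat the phenotyping and expression measurements with a non-overlapping morpholino, since unrelated genes can also be mis-spliced.

Take forward the changes that both morpholinos produce as candidate downstream genes. If retention is confirmed, report it and consider whether a truncated factor could contribute.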